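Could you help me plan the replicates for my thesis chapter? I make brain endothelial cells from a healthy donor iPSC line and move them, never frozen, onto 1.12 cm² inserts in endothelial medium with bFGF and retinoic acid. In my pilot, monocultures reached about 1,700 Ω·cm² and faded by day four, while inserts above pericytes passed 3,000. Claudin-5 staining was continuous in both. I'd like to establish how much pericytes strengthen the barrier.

The standard plan would be to repeat your two groups, but that could simply reproduce a weakened control. Your medium lacks ROCK inhibitor, which helps even fresh cells attach and spread. Without it, TEER can fall by about half, and pericytes can restore the loss. Neither continuous junction staining nor a reading above 1,500 Ω·cm² excludes this. Here is what I would do.

1. Detach with Accutase for 15–20 minutes and pool the cells. **Resuspend those for your main comparison in endothelial medium with 10 µM Y-27632.** This is the change that matters most. Reserve part of the same pool without inhibitor to explain your pilot.
2. Seed both portions at equal density on collagen IV/fibronectin-coated filters. You can start at 3 × 10⁶ cells/cm², though that is not a proven optimum.
3. After 24 hours, replace the medium in both compartments with inhibitor-free medium.
4. Now move half of each set over pericytes, at about one per five endothelial cells. Waiting spares them the drug. Keep them off the seeding surface, where they can wreck the barrier, and use endothelial medium throughout, because pericyte medium may not sustain it.
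5. Read daily for a week. Your TEER is (resistance − blank resistance) × 1.12 cm².
6. Run duplicate filters from at least three independent differentiations. Report absolute peaks, plus time courses normalized to each differentiation's monoculture peak.

If pericytes help only the cells plated without inhibitor, bringing them near the treated monoculture, you have shown rescue of plating stress. If they push TEER above a high, stable, treated control, you have support for further enhancement.

The evidence for rescue comes from one laboratory and one donor background, so let your four groups decide for your line. Small gains could escape detection, and your conclusion will cover paracellular tightness only.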